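In some isoleucyl-tRNA synthetases, replacing the conserved editing-domain aspartate with alanine makes steady-state Ile-tRNA formation three- to fourfold slower than in wild type. In at least one eukaryote-like bacterial enzyme, single-turnover aminoacyl transfer also slows about 3.5-fold. This mutant is usually treated as wild type with post-transfer editing switched off. That assumption risks sampling too early, or mistaking the mutation's effect for discrimination against valine.

**Which enzymes slow down?**

Steady-state slowing occurs in that bacterial enzyme, the yeast cytosolic enzyme and, reportedly, the *E. coli* enzyme. Transfer is reportedly unchanged in the *E. coli* mutant. In other orthologues, allow for slower transfer without assuming it.

With valine, net steady-state charging is no slower in the yeast or eukaryote-like bacterial mutant than in wild type. This does not show that synthesis is normal, because the wild type hydrolyses its own Val-tRNA.

**Does slower turnover mean slower transfer?**

Not necessarily. Another step, likely product release, limits wild-type turnover, and a smaller fraction of active enzyme could also lower the steady-state rate. Where transfer does slow, the cause is unknown: the apparent rate could reflect tRNA binding or positioning rather than chemistry.

**How should I compare isoleucine with valine?**

By default, measure transfer of both in the same mutant. The yeast and eukaryote-like bacterial mutants each transfer the two at similar rates. One workable recipe is to preform the adenylate for 5 min at 30 °C with 20–30 μM enzyme, 8 mM ATP, 0.008 units/μl inorganic pyrophosphatase and either 5 mM isoleucine or 16 mM valine. Mix with limiting labelled tRNA in a rapid-quench instrument and fit a single exponential. Wild-type specificity remains an inference from the mutant.

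**Can I keep my wild-type time points?**

Check first by measuring single-turnover isoleucine transfer for wild type and mutant side by side with one tRNA batch. Repeat the mutant at twice the enzyme concentration, raising it further if the rate still climbs.

If the mutant matches wild type, keep your single-turnover time points, and titrate active sites before interpreting any steady-state drop. If it stays slower at saturation, lengthen the time course, first trying time points stretched by the ratio of the two rates.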